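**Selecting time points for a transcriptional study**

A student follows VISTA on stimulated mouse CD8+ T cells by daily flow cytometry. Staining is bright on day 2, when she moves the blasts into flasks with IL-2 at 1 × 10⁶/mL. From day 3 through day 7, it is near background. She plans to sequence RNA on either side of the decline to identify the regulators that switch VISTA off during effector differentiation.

Her plan assumes that differentiation caused the decline, yet the decline immediately follows a passage. Activated mouse CD8+ cells can display VISTA for more than two weeks. Reseeding them under approximately 3 × 10⁶/mL removes it from the surface within a day, while dense reseeding preserves it for at least three. Sequencing her samples would confound differentiation with dilution.

She should first rebuild the time course. At each passage, the volume in mL must not exceed the live count divided by 3 × 10⁶, so twelve million cells receive at most 4 mL. She can distribute this into 96-well plates at 200 µL per well, following viability and feeding by partial medium replacement.

Because the boundary is known from a single laboratory, she should also seed sister wells across 0.5–5 × 10⁶/mL, staining beforehand and after 24 and 72 hours with isotype controls. Loss confined to sparse wells implicates handling. Only a decline that persists in healthy, dense cultures is a sound basis for choosing her sequencing days.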